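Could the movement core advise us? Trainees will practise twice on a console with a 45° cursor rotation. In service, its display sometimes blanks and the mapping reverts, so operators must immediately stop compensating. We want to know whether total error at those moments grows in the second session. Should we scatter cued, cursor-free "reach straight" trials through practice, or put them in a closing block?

Scattered trials ask people to shut something off on demand, and such shutdowns are often partial. That misleads whenever the remainder is credited to another process. In relearning experiments, some deliberate aim probably enters these probes, and because aim is larger early in the second exposure, it can imitate faster implicit learning. Claims about implicit learning therefore need aim reports or clamped feedback.

Your outcome, though, is total error after a sudden switch. A miss caused by lingering strategy counts just as much as one caused by recalibration, so leakage cannot falsify your answer. A closing block would omit the repeated switching that operators face.

Scatter the trials. Use the console's real cue, keep the schedule identical across sessions, and compare the errors directly, without subtracting anything.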